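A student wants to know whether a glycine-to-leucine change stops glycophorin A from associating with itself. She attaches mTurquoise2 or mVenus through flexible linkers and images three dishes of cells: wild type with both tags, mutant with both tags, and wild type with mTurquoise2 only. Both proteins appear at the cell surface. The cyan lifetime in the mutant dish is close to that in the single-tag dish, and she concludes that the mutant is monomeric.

**1. What has her conclusion assumed?**

It assumes that mutant and wild-type donors have equal lifetimes without an acceptor. Yet a remote substitution can move this baseline enough to conceal the entire FRET signal. Flexible linkers and correct localization do not guarantee equality. The cause and frequency of such shifts are unknown, so she has to measure it.

**2. Which dish is missing, and how should she use it?**

She needs mutant-mTurquoise2 alone, imaged alongside repeats of the other dishes with the same settings and membrane selection. For each protein, she calculates E = 1 − τDA/τD from its own amplitude-weighted lifetimes with acceptor (τDA) and without (τD). She then compares efficiencies at similar expression against a non-interacting membrane control.

**3. Suppose the mutant donor were quenched from 4.2 to 3.8 ns, while the wild-type baseline was 3.8 ns. What would each reference imply?**

The borrowed reference would give zero. The correct one would give 1 − 3.8/4.2, or about 10%. A mutant with a shorter baseline would suffer the opposite error, an inflated efficiency.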